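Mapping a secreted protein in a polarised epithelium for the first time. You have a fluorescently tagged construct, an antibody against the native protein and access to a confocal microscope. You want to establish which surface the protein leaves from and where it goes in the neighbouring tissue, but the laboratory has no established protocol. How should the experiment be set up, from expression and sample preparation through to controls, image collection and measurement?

I would express the tagged protein in a defined patch of cells and compare where it accumulates outside them with the native antibody pattern. Use an inducible driver, mark the source with a separate fluorophore, and start with 8, 16 and 24 hours of induction. Choose the lowest useful expression, since overload can send protein out of the wrong surface.

Prepare total and extracellular stains in parallel. For total protein, fix in 4% formaldehyde for 20 minutes and permeabilise with 0.1% Triton. For extracellular protein, incubate live tissue with antibody on ice for 30 to 60 minutes, at about three times the usual concentration, then wash cold and fix. Both surfaces must be accessible, so check with an antibody against a known surface protein. Counterstain for junctions and actin, and mount with spacers to preserve cell height.

Include tissue without the construct, a secondary-only sample and, ideally, a null or knockdown. An antibody against an intracellular protein should give no signal in the live stain. Secreted GFP shows what the tag does alone, and mutant rescue is the best evidence that the fusion works.

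Use a 60x or 63x objective, a pinhole of one Airy unit, roughly 100 nm pixels and 0.3 µm steps. Collect channels sequentially with fixed, unsaturated settings. Image some samples from the opposite side, because signal loss with depth can mimic polarity.

In orthogonal sections, measure background-subtracted intensity in apical, lateral and basal bands against distance from the source edge, normalised to source expression. Start with ten specimens across three experiments, treating each specimen as one measurement.

Where protein accumulates may not be where it left, so test the route using the earliest time point or an endocytosis block. Start the block together with induction, since protein already in the tissue may build up on a different surface from newly made protein. If your cells form a tight monolayer on Transwell filters, blotting equal fractions of apical and basal medium is the most direct test.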